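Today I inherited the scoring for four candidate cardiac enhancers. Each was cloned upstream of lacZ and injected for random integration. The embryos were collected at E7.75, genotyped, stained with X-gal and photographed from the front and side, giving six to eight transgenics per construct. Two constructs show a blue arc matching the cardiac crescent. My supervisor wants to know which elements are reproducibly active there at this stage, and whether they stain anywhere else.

Pictures like these arise when an enhancer switches on beta-galactosidase and the enzyme turns X-gal into a blue deposit, which I view through the intact tissue. I should therefore ask whether anything could obscure that deposit. Around E11.5, liver staining can go unnoticed, probably because the liver is full of blood and pressed beneath the heart. At that age I would want sections, embedded without xylene, before writing "heart only".

These embryos are E7.75. The liver bud has not formed, and the tissues are thin and translucent. There is no coloured organ next to the crescent to hide a signal, so I will score the whole mounts as usual.

First I will confirm each embryo's stage from its morphology and set aside damaged specimens. With construct names hidden, I will record crescent staining and every other blue domain from both views. Because insertion sites can produce stray patterns, a domain counts only if three independent embryos share it. My table will give positive and scorable numbers, the examination method and the stage to which the calls apply.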